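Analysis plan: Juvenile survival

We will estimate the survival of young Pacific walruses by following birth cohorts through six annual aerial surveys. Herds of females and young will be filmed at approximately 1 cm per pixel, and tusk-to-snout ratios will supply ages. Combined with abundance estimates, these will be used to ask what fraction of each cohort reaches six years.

Analysts will measure each animal's most perpendicular view after comparing many frames. Single-still ages change about a third of the time across eight classes when an equal or better frame is used. Initial assignments of 4–15 years run young, probably through foreshortening, which would distort apparent survival to six. Pooling reduces disagreement to roughly 5% but may leave slightly too many at 3–5. We will therefore fit survival using stages of 0–2, 3–5 and 6+ years, and will not interpret a small 3–5 excess as improved early survival.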